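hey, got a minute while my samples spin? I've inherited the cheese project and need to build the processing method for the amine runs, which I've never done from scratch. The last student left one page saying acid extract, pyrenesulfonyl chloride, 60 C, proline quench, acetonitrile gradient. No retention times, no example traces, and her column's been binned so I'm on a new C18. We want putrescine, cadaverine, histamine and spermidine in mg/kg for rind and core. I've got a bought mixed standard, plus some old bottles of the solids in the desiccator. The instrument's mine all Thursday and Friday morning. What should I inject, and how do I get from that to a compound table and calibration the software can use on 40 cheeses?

Use the old solids to identify peaks and the bought mix to calibrate. On Thursday, derivatise and inject a reagent blank, each amine alone, the mix, and rind and core with and without a spike before extraction. Add 1,7-diaminoheptane as internal standard if you can, and get the extracts to about pH 9.6 before labelling.

Try 50 to 95% acetonitrile over 25 minutes with a ten minute hold, exciting at 350 nm and reading at 485 nm. Record UV at 350 nm too if available, as histamine may fluoresce weakly. Once the cheese peaks separate, fix the gradient and enter each name and retention time with a window of about 2%, ignoring peaks found in the blank.

With this label, histamine can give three widely spaced fluorescence peaks, probably isomers. Confirm they also appear in the mix and grow with concentration, then sum them as one group in standards and samples. The last can closely follow cadaverine, so get baseline separation and narrow both windows.

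Overnight, run six levels, say 0.5 to 50 mg/L. On Friday, enter those concentrations, fit area ratios (or plain areas) with 1/x weighting, and check that standards read within 15% and spikes recover 80 to 120%. Save that as your processing method. If spikes read low even with the internal standard, use standard addition.

For mg/kg, multiply mg/L by extract volume in mL and any extra dilution, then divide by grams of cheese. Check whether the certificate quotes free base or salt.

Book more time for the cheeses, since 80 extracts plus fresh standards and checks will take about three days of continuous running.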